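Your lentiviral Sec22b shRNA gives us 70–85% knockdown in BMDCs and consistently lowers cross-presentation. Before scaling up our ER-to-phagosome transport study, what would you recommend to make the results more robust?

I'd first confirm that the defect is due to Sec22b loss by rescuing it with shRNA-resistant Sec22b at near-endogenous levels and reproducing it with an independent hairpin. Sec22b shRNA can impair cross-presentation off-target, so testing your hairpin in CRISPR or conditional knockout cells is particularly convincing.

Also stain IRAP and syntaxin 6, plotting each against Sec22b per cell. The knockdown can deplete IRAP storage endosomes, and IRAP loss itself impairs cross-presentation, so you could overestimate the ER's contribution. If they're depleted, measure phagosome maturation and check that rescue restores them.

Your knockdown is already sufficient. For scale-up, use one titred batch of each virus at matched MOI, blot every prep, and use at least three independent marrow preps.

Include an antigen titration and controls for uptake, surface MHC I and peptide presentation. Measure ER delivery directly too, checking isolated phagosomes for ER contamination, since lower cross-presentation alone doesn't establish a transport defect.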